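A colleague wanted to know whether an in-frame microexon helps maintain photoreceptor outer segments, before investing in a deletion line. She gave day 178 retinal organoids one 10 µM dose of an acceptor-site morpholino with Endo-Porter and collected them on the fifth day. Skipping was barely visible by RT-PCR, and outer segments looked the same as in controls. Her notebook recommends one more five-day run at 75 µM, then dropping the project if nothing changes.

Neither run can settle whether the deletion line is worth making. A five-day harvest suits monolayers, but in mature organoids skipping may still be increasing a month after treatment, and structural changes can take that long to emerge. Her photoreceptors had hardly lost the exon when she measured them. At 75 µM, any shortening could simply reflect injury, since toxicity starts to increase near 25 µM.

She should keep 10 µM and compare one dose with four weekly doses, each paired with a control oligo in organoids of the same age. Reasonable expectations at four weeks are about one third and somewhat over one half skipped, respectively. Those estimates have little evidence behind them, so she should track 100 × skipped / (skipped + full-length) weekly and continue if it remains low but rising.

Outer segments should be measured at week four or later. She should also measure total transcript and protein, because even an in-frame skip can reduce protein. Blaming the exon itself would require comparison with a knockdown of all isoforms.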